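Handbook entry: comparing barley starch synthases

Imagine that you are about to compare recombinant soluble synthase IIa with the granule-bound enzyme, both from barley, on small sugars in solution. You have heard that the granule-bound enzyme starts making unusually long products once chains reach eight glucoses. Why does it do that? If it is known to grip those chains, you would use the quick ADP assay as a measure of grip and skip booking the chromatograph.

Nobody has established why. The enzyme looks distributive through six glucoses (DP6), accumulates DP7, and shows almost tripled activity at DP8 with a long product tail. It may retain longer chains, or it may release them and extend those above DP8 much faster. ADP release cannot separate these explanations, so book the chromatograph.

1. Follow maltotriose past DP7 with both enzymes, for up to 24 hours, because early samples miss the difference. Discard late points where sugars below DP3 are increasing.
2. Measure each enzyme's relative initial rates k by length, because assuming equal rates can exaggerate processivity.
3. Predict concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), varying unmeasured rates. Compare at equal glucose incorporation so that overall speed drops out. This distributive model suits IIa, making it your reference.
4. Sample DP8 reactions at several low conversions, beginning within minutes, and subtract starting impurities. Extrapolate the proportion of products extended more than once to zero conversion, where repeat encounters disappear.
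5. Record support for chain retention if that proportion remains clearly positive. If it tends to zero, record DP8 as distributive.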